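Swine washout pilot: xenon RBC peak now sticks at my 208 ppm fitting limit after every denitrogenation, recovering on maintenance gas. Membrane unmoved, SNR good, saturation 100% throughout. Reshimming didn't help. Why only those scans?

Most likely the oxygen is really moving the RBC resonance, and your fitting window is too narrow to follow it. In pigs the RBC peak shifts lower as oxygenation rises, opposite to human blood, while the membrane peak barely responds. On pure oxygen, expect it around 207 ppm. Assuming 208 ppm is your lower bound, that explains the timing, the recovery and why shimming did nothing.

A saturation of 100% doesn't rule this out. Denitrogenation raises arterial PO2 far beyond where the oximeter plateaus, and the pig RBC peak appears to keep falling with it. The mechanism is unsettled and the size approximate, so check it in your own animals.

You can probably rescue these scans. Overlay maintenance and denitrogenated spectra, each referenced to its own gas peak, and look for a narrower RBC-to-membrane separation. Then refit everything with RBC bounds of about 203 to 216 ppm, starting from the peak in each condition's averaged spectrum, with linewidth and phase free. A peak that settles below 208 from several starting values, with cleaner residuals, confirms that the limit was the problem. Replace the areas and ratios from the pinned fits too, because a constrained frequency biases them.

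If the peak just runs to the new limit, suspect a phase or overlap problem, and try a complex time-domain fit with a Voigt membrane line. Check the RBC amplitude itself, since good overall SNR can hide a weak component. If 208 is actually your upper bound, increased oxygenation predicts the wrong direction. I'd then look for absorption atelectasis or a longer apnea on those scans, and repeat after recruitment with PEEP and matched timing.

On the next pig, scan on maintenance gas, after denitrogenation and after recovery, at the same inflation and time into the breath-hold. Record end-tidal oxygen and take arterial and, if possible, mixed venous gases just before each scan, then plot the separation against arterial PO2. Should the shift prove a nuisance for the washout measurement, compare only scans at matched inspired oxygen, with a separate baseline for each condition.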